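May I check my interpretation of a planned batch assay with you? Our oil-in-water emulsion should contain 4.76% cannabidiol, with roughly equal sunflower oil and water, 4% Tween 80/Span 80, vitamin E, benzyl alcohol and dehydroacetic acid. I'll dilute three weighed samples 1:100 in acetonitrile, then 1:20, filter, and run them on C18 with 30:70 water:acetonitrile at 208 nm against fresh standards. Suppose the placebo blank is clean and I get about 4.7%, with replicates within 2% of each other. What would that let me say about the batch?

I'll start with the dilution: 4.76% taken through 2,000-fold gives roughly 24 μg/mL, a comfortable concentration for cannabidiol at 208 nm.

My first question is whether some could stay behind in the oil, since sunflower triglycerides dissolve poorly in acetonitrile. That could make recovery depend on mixing time. But a hundredfold dilution takes up the water and disrupts the emulsion, and cannabidiol is very soluble in acetonitrile. Any remaining oil faces roughly 200 times its volume of solvent. Cannabidiol would need to prefer the oil about tenfold to lose 5%, whereas a more plausible, roughly even partition loses about 0.5%. Diffusion out of small droplets takes seconds or less, so ordinary thorough mixing should suffice. Closely agreeing results near target would also fit poorly with substantial, variable trapping.

Could something else be inflating the peak at such an unselective wavelength? The preservatives and vitamin E absorb there, but I'd expect the preservatives to elute much earlier and vitamin E much later. The clean placebo directly addresses that concern, so I see no reason to suspect interference that happens to offset an extraction loss.

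I'd conclude that the batch, as sampled, contains about 4.7% cannabidiol, or 47 mg/g, which is about 99% of target. The difference from 4.76% is within your replicate spread and gives no evidence of a shortfall. The agreement supports repeatable preparation and consistent content among those portions, and it supports uniformity across the batch if they came from different positions in it.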